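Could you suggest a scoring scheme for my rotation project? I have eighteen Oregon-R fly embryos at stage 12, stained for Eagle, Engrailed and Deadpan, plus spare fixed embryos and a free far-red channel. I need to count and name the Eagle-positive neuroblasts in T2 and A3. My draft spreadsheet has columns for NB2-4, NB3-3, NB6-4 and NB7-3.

Add a fifth column, and stain your spare embryos with Msh in far-red. A3 has four cells, including the NB6-4 glioblast, but T2 has five. The extra one, provisionally NB3-4, sits where you would expect NB3-3, and your current markers cannot distinguish them.

Among the Eagle-positive, Engrailed-negative neuroblasts, call the Msh-negative one NB3-3. Its Msh-positive medial neighbour in T2 is NB3-4, while the anterolateral Msh-positive cell is NB2-4. Check that A3 lacks that medial neighbour. How reliably all five show up is not established, so tally this as you score.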